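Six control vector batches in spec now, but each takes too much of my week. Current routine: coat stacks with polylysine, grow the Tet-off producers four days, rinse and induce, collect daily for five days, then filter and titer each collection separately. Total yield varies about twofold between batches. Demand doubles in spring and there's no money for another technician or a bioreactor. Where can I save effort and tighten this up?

Pool the collections and titer once per batch, which removes most of your assay work. Then test these changes against your current specification.

- Skip the rinse if these are 293T producers in about 1 ng/mL doxycycline. Draining and refilling with doxycycline-free medium is enough, and rinsing tends to make yield lower and more variable, probably by loosening cells. Compare five-day totals to confirm.
- Use your batch data to drop harvest days contributing under about 10% of yield, rechecking once you stop rinsing.
- Hold harvests at 4°C and filter them together, after checking that titer survives the hold. Otherwise, freeze two smaller pools.
- Seed by count from one working bank, and fix the induction density, since these are likely sources of variation.
- Seed more heavily to shorten growth to two or three days.
- Try one uncoated stack, since polylysine probably adds little.

For spring, double the layers per batch, which adds little handling, though yield per layer may fall in taller stacks. Keep a frozen aliquot from each day for troubleshooting.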